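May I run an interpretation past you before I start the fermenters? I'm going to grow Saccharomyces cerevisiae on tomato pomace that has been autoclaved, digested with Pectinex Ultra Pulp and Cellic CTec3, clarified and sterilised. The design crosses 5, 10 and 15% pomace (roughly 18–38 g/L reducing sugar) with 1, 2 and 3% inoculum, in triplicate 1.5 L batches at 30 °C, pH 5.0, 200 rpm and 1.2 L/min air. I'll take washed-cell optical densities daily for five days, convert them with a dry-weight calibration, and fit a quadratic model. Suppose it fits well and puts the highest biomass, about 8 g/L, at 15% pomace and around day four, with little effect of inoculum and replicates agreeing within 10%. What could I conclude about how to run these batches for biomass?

The result is physically plausible. About 8 g/L from 38 g/L reducing sugar is roughly 0.2 g/g, reasonable for yeast that ferments first and then respires some ethanol, even allowing for sugars it cannot use.

The first question is whether the samples resemble the dry-weight calibration. Richer hydrolysate brings more colour and potentially more particles, so that error would not cancel between pomace levels. However, clarification removes most solids and washing removes dissolved colour. Residual precipitate would have to mimic grams per litre of yeast to overturn the ranking, which is unlikely. Cell size and storage carbohydrate also change the optical density per gram as cultures age. A rough 10–20% drift could blur neighbouring days, but is small against a twofold range in sugar. Direct dry weights from the best condition would check the absolute figure.

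Evaporation also fails to cancel over time. Dry air at 1.2 L/min could remove roughly 50 mL daily without a condenser, concentrating the culture by up to about 15% by day four. A working condenser makes this much smaller, and recording volumes corrects it. It would affect the pomace levels similarly, although it could make the peak appear slightly later.

The reasonable conclusion is that, under these operating conditions, 15% pomace harvested around day four gives the highest biomass concentration tested, about 8 g/L. A 1% inoculum should suffice, since one or two extra doublings matter little when nutrients set the final crop. Because 15% is the edge of the design, it is the best tested level rather than a demonstrated optimum, and it need not give the best yield per gram of pomace or per day. The measured time courses should decide whether day three is nearly as good, since a quadratic can turn a plateau into a peak.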